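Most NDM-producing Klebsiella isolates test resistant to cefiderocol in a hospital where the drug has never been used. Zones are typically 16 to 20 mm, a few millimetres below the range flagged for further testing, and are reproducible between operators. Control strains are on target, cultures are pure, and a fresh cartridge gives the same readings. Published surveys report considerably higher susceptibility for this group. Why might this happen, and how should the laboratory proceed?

The likeliest explanation is that discs are overcalling resistance in isolates close to a strict breakpoint. NDM hydrolyses cefiderocol enough to raise MICs to around that breakpoint without any previous exposure to the drug, and even zones below the flagged range can come from susceptible isolates. Your checks make faulty discs or technique unlikely, but cannot detect this bias.

I would work through the possibilities in this order.

1. The zones may be falsely resistant. Surveys generally use broth microdilution, and zones vary with disc brand and agar even when controls pass, probably partly because drug uptake depends on iron availability. The size of the error in your laboratory needs checking. Obtain MICs in iron-depleted broth, in house or at a reference laboratory, starting with about ten isolates that include the largest and smallest zones. Try these on another manufacturer's agar too. Check current EUCAST warnings before substituting a commercial MIC kit, and refer some discordant isolates, since kits also make errors.

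2. The surveys may use different criteria. Your flagged range sounds like EUCAST, whose susceptible breakpoint is 2 mg/L, against 4 mg/L for CLSI. That one dilution greatly changes the percentage for NDM producers, and zones of 16 to 20 mm would be susceptible by CLSI. Compare only with surveys using your breakpoints.

3. One less susceptible clone may dominate. Count each patient once, and look for shared wards or referring hospitals. If MICs are high or cases cluster, sequence representatives for relatedness, NDM copy number, additional beta-lactamases and loss of the iron transporter CirA. Involve infection control as soon as you see links.

Reference MICs are the deciding test. Values of 2 mg/L or below would point to the disc method, values mostly of 4 would support the breakpoint explanation, and values of 16 or above would suggest additional mechanisms. If the discs prove misleading, use microdilution first, verify another disc and agar combination or refer these isolates routinely.

Meanwhile, report every resistant or uncertain disc result in these isolates as pending until microdilution decides it, and confirm it before counting it in an antibiogram. Some will be truly resistant, so request an urgent MIC when treatment depends on it. Test aztreonam-avibactam in parallel, since it, or aztreonam with ceftazidime-avibactam, is usually active. Freeze isolates now with minimal subculture, because NDM plasmids can be lost on passage.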